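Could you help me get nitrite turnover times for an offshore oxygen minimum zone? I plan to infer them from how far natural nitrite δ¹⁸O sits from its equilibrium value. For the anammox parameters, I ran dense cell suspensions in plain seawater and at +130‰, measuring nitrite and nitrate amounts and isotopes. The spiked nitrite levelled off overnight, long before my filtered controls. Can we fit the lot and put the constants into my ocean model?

First check that those constants stay constant across waters. Your overnight plateau suggests fast oxygen exchange. Whatever your model misses about it can leak into the fitted isotope effects, especially at +130‰, and a combined fit would pass that bias to your turnover times.

Repeat with plain, +30, +65 and +130‰ seawater, three bottles apiece, sharing each cell batch across treatments. Write exchange as k(δwater + εeq − δnitrite), using the abiotic εeq and your control rate plus a fitted cellular rate. Treat newly formed nitrate as ⅔δnitrite + ⅓δwater − E.

Then estimate parameters bottle by bottle and graph them against water δ¹⁸O. Don't exempt the combined effect E because its error bars are narrow. Merge only if nothing trends. Otherwise, step through fixed values of k shared by all bottles.

If slopes remain, calculate turnover from the plain-seawater estimates and show its sensitivity to the entire spread. That choice is sensible but unvalidated, and the drift's cause is unsettled. Let the spiked bottles mainly inform exchange, and reassess k for sparse offshore cells, since it sets your clock.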